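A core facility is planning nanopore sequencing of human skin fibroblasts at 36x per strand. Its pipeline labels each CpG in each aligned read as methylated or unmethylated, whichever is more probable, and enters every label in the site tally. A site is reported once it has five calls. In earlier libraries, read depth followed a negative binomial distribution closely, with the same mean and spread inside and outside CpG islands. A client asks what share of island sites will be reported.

**1. When does mean coverage give a misleading forecast of reportable sites?**

It misleads when low-confidence calls are discarded. Those rejections concentrate at particular positions, especially in islands, and can leave well-covered sites with fewer than five calls.

**2. Does that apply to this facility?**

No. Every label enters the tally, so a site's call count equals its read depth, and island depth matches the rest of the genome.

**3. How should the facility answer?**

It should use the usual negative binomial model, with mean 36 and the previously fitted dispersion, and quote P(depth ≥ 5).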